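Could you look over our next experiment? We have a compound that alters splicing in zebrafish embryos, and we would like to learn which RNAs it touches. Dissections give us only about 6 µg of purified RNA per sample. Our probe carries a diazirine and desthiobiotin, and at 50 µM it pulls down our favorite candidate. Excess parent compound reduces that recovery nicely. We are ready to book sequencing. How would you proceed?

Remake the probe with a small alkyne, and click desthiobiotin on after irradiation, even though you may lose half your material. A preinstalled tag or its linker can crosslink to unrelated RNAs and drown out the target in sequencing. Your competition result says nothing about that background. Sequence triplicates against a matched diazirine-alkyne probe lacking your compound. This advice rests on one bacterial example, so check first by RT-qPCR that your candidate is enriched over two unrelated transcripts and that the control captures almost nothing.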